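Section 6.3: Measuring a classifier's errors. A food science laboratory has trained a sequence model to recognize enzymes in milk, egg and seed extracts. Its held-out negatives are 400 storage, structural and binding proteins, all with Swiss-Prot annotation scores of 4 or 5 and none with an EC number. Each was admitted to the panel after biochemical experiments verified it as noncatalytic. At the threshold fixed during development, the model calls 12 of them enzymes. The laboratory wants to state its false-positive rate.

The standard calculation divides positive calls by the number of negatives, and it can mislead when a protein counts as negative merely because its EC and catalytic-activity fields are empty. Such sets can contain real enzymes, however well annotated, so their members need grading by other annotations before the rate is interpreted. Here, however, membership rests on experimental verification, and no such audit is needed. Count all 12 calls as model errors and report 12/400, or 3%, together with the threshold and a binomial confidence interval.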